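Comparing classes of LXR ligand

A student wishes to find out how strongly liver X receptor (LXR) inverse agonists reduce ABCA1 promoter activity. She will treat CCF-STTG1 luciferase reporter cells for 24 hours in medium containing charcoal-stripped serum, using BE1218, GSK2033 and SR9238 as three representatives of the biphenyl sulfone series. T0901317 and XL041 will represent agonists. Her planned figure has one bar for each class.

A single inverse agonist bar would understate suppression and conceal an activator. In these cells and this medium, GSK2033 and SR9238 lower the reporter, but BE1218 raises it part of the way towards the T0901317 maximum. Their mean describes none of them. Classes must therefore be drawn from the responses.

The essential step is a concentration-response curve for each compound in the experimenter's own cells and medium, with vehicle and a full T0901317 curve included. Readings are scaled as follows:

Response = 100 × (compound − vehicle)/(T0901317 maximum − vehicle).

A curve that levels off above zero but short of 100 belongs to a partial agonist. One that descends below zero belongs to a suppressor. Negative values must be retained, and the fitting software must not force the curve to stay above zero. If the work is extended to a HepG2 nanoluciferase reporter, dosing should start at or below 1 µM, because more SR9238, XL041 or XL652 gives spurious activation there. Weak agonists may need higher doses.

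Purified receptor supplies supporting evidence. SRC1 recruitment is measured by TR-FRET at both isoforms, and non-recruiters are retested at LXRβ against 3 µM 24-hydroxycholesterol to reveal antagonism. BE1218 recruits SRC1 as fully as T0901317, with a strong preference for LXRβ, while the other two block sterol-driven recruitment at that isoform. This difference may underlie the split in cells, though the link is not established. Efficacy is always taken from the cellular curves. Corepressor binding is no shortcut, since SR9238 displaces corepressors just as strong agonists do.

Finally, a promoter construct cannot vouch for the native gene. Triplicate wells receive vehicle, T0901317 or each ligand at its working concentration for 24 hours, and are assayed for ABCA1 mRNA and viability. Provided T0901317 induces the transcript and the cells remain viable, the student should plot every ligand individually and group them by whether ABCA1 rises or falls.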